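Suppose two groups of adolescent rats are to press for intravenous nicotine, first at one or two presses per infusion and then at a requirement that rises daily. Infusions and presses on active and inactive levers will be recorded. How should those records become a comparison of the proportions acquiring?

Most people would count early passers, E, among N rats and drop the rest. But some high-intake rats lack a reliable lever preference at first and discriminate during escalation, so E/N omits them.

Therefore, advance high-intake rats failing only discrimination too, fixing the intake cutoff and scoring window beforehand. If L of them reach 2:1 active-to-inactive presses, the proportion becomes (E + L)/N. Groups differing in L/N will show a changed gap.

Since L cannot be negative, an increase doesn't prove greater accuracy. Report both proportions per group, with all animals' intake.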